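## Quartz interference around iron-bearing nanocrystals

In at least one chert, prepared as focused-ion-beam foils about 120 nm thick, quartz reportedly stops interfering with electron diffraction under a 200 or 300 kV beam, while enclosed greenalite and siderite keep diffracting. Indexing the first pattern you record risks assigning quartz reflections or double-diffraction spots to the inclusion.

Electron beams can amorphize quartz, which then gives only a diffuse background. The iron minerals plausibly withstand the beam longer, but this explanation is unproven. An individual clean pattern could instead come from a grain with no quartz above or below it.

## Recording a pattern and identifying greenalite

By default, expose the area at 200 or 300 kV until the quartz spots fade, then record the selected-area or nanobeam pattern to be indexed. This is a workable recipe with no set dose, and it is not known to be better than low-dose diffraction. Record anything you need from the quartz first, since damage to it is irreversible.

Suitably oriented greenalite shows a 7.2 Å basal spacing and a roughly 23 Å superlattice. A workable identification combines both with energy-dispersive X-ray spectroscopy in foils about 70 nm thick. Analyse grains that span the foil, since overlapping quartz skews the composition.

## Checking the exposure

Choose an expendable enclosed grain whose first low-dose pattern shows quartz spots and known mineral spacings (both, for greenalite). Record timed patterns at fixed tilt and flux, repeating at gradually higher flux if quartz persists. Double-diffraction spots vanish with the quartz spots, so follow only the mineral's own reflections. If these survive as quartz becomes a halo, use that dose as your guide. If they fade despite slight retilting, spacings change, new spacings appear, or quartz never clears, abandon the exposure step.

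## Iron valence and other specimens

It is unproven that enclosed greenalite keeps its superlattice and iron valence through this exposure, and an unchanged pattern cannot exclude a valence change. Measure valence first or on fresh grains. A focused probe may also damage greenalite during energy-loss spectroscopy. A workable recipe at 120 kV uses a foil about 70 nm thick and a probe defocused to 130 nm wide, delivering 7,800 electrons per Å² over 30 s.

For other voltages, host rocks, inclusions or much thicker foils, run the check before exposing valuable grains. If the host's spots clear and the mineral pattern survives, index the later pattern. Otherwise, use low-dose nanobeam diffraction on grains that span the foil.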